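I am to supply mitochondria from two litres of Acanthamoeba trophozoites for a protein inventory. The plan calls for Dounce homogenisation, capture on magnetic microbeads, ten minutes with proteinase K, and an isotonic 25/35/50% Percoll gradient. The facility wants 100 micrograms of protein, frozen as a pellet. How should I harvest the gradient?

I will be altering a particle's surface just before sorting it by density. A gradient responds to the whole object, including whatever is stuck to it, so cutting a few attachments can matter far more than the mass digested would suggest.

My mitochondria probably carry light scraps of other organelles, held on by proteins. Without those they would sink further. I might have guessed that losing the beads would send them upward, but untreated Acanthamoeba mitochondria reach 25%/35% with or without beads. If I harvest there from habit, the facility could get mostly leftovers.

After proteinase K, these mitochondria band one step lower, at 35%/50%, with both membranes intact. I'll layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, and make a second tube for an undigested portion. Both get 42,000 g for an hour at 4 °C in swinging buckets. Then I'll puncture the wall and draw about 2 mL from the treated tube's lower interface, saving the upper one separately until I have assayed both for mitochondrial and contaminant markers.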